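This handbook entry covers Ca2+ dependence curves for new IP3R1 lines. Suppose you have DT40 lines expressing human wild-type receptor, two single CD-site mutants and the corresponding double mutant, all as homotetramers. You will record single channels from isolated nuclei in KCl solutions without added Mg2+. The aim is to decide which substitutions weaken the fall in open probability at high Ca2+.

A CD-site mutant can be inhibited like wild type at 5 mM Na-ATP and still be clearly more active than wild type at 100 µM ATP once Ca2+ exceeds 10 µM. Recording only at high ATP can therefore make a contributing residue seem unimportant.

1. Prepare the main series with 100 µM Na-ATP, 1 µM IP3 and no added Mg2+. This choice matters most. The level reveals the defect at little cost in peak activity, although it has not been shown to be the optimum.

2. Prepare a parallel series with 5 mM Na-ATP, so that you can see whether the outcome depends on ATP. Leave IP3 at 1 µM, because raising it to 10 µM fails to expose the double mutant.

3. Cover the wild-type rise, peak and fall in both series, including Ca2+ well above 10 µM. Reducing ATP shifts the peak from the submicromolar range to approximately 1–10 µM, so a range chosen for high ATP may end too soon.

4. Calculate and measure free Ca2+ in each buffered solution. ATP binds Ca2+, so equal additions need not give equal free concentrations.

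5. Compare each mutant with wild type at the same ATP level, because ATP itself moves the curve. Score inhibition as weakened when activation and peak are alike but mutant open probability is higher where wild type drops.

6. Report both series. Separation at 100 µM alone demonstrates masking. It cannot tell you whether saturated ATP regulation, added salt or something else is responsible, and lowering Na-ATP works regardless.

7. If the curves overlap in both series, enter "no defect detected under these conditions," since a defect could escape both. If a line looks normal and has only 5 mM data, schedule the 100 µM recordings before setting it aside.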